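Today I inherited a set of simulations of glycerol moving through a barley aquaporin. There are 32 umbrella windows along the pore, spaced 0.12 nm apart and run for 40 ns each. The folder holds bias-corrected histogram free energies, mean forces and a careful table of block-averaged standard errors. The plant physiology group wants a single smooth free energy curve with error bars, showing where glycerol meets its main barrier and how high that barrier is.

Above all, I need to learn the noise along with the kernel when I fit a Gaussian process to these data. All histogram values will share one unknown standard deviation, σf, and all forces another, σd. It is tempting to plug in the error table, but it measures sampling error alone. A simple kernel will not describe this pore perfectly, and longer runs would not change that. If I allow too little noise, the length scale can shrink to follow the leftover discrepancies and ruin the barrier.

My working order is as follows.

1. I express the forces as free energy gradients and place them after the histogram values in y. Differentiating k = w² exp[−(x−x′)²/(2ℓ²)] supplies the cross and gradient blocks of the joint covariance K.
2. I form C = K + blockdiag(σf²I, σd²I) and add a little jitter.
3. I give ln ℓ, ln w, ln σf and ln σd wide normal priors based on the spacing and the observed energies and forces, leaving room for noise well above the table's values.
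4. I marginalize each window's arbitrary zero with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Here H assigns histogram values to windows and has zero rows for forces.
5. I add the log priors to ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] and explore this target with the No-U-Turn sampler, using four scattered starts, 500 warmup steps and 1,000 draws. I need R̂ under 1.01 and effective sample sizes over 200.
6. I average the profiles across draws, and get their uncertainty by adding the covariance of the conditional means to the mean conditional covariance.

The evidence for this recipe is narrow, so I will check for extra modes or ℓ far under 0.12 nm, and compare well-sampled stretches with a weighted histogram profile. The learned noise will probably exceed the tabulated errors. Refits with fewer windows and shorter runs should give wider bands. I will also warn the group that the bands may be optimistic, and that a zero prior mean lowers barriers where windows are sparse.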